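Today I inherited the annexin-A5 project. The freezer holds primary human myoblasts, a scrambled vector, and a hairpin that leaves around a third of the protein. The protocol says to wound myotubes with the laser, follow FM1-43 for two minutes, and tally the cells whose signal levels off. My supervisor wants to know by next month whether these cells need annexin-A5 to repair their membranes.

The signal grows while dye flows through an open wound and flattens once it seals. My hairpin will probably leave each myotube with a different amount of annexin, so I could get creeping or very high curves from something like half of them. Any cutoff I impose would just conceal that uncertainty.

I need to know what becomes of each cell. I'll order gridded dishes, number the targets on photographs, and return to the same squares an hour after wounding. An empty spot counts as a result. My comparison with scrambled cells will use the number gone over the number wounded, with the dye calls, including undetermined, shown beside it.

I also need myotubes in the first place. Depleted myoblasts may refuse to fuse, so I'll add the vector eight hours into differentiation and check knockdown by immunostaining.

Not every lab sees this pattern, so I should check whether obvious dye failures predict disappearance here. I'll also follow unwounded neighbors and stain for viability. If the hairpin loosens cells, or dead ones stay stuck, attachment won't answer my question.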